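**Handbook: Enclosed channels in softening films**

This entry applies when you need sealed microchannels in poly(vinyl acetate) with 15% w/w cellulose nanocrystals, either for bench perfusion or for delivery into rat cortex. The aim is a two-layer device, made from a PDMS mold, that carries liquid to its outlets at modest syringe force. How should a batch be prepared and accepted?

1. Choose the width. Implants get 50 µm, because a 100 µm channel may collapse in cortex even when pressed. They also get two angled side outlets to reduce debris.
2. Cast from DMF onto the mold and dry under vacuum at 60 °C for one week.
3. **Before demolding, press film and mold between PTFE sheets for one hour at 90 °C.** This preserves the shape. Without it, assembly leaves 100 µm channels at half their depth or less. The ideal pressure is unsettled, so begin with the gentlest that works. Stamping a flat-cast film under these conditions gives no usable channel.
4. Seal the channel by soaking this layer and a pressed cover in water overnight at 20 °C, then bonding for 15 minutes at 50 °C.
5. Test every device, as about four in ten fail. Hold it underwater and supply air at 100 µL/h from a 3 mL syringe.
6. Release only devices that need under 1000 g of plunger force and bubble nowhere except the outlets.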